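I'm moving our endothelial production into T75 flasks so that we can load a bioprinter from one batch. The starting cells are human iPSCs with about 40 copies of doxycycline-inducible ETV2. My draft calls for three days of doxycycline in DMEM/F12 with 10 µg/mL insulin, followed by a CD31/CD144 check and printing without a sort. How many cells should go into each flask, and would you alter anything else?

Drop the insulin, because it lowers endothelial purity. Plain DMEM/F12 alone takes high-copy cells past 95% CD31+CD144+, while even mTeSR reaches only about 80%. Don't swap in Advanced DMEM/F12, which already contains insulin.

Put about 15 million cells into each Matrigel-coated flask in mTeSR with 10 µM Y-27632. Rinse the nearly confluent layer the following day, then supply plain DMEM/F12 with 1 µg/mL doxycycline, fresh each day, for 72 hours. You will lose cells over that period, so book the printer for after two further days of expansion in endothelial medium.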